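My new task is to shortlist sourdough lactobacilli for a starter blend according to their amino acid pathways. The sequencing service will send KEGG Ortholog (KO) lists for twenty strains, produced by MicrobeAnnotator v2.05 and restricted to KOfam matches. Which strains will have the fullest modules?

I can't rank them straight away. That program keeps even terrible matches to profiles with no bit score threshold, and one can finish a short module. I'll look up those KOs in the service's KOfam release, strike their calls and recompute, leaving altered modules unresolved because real genes may go too.

Where thresholds exist, I'll recover an unannotated protein if its hits with at least half the required score and e-values of 1e-5 or less agree on one KO. I'll flag those weaker calls and shortlist from the revised table.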